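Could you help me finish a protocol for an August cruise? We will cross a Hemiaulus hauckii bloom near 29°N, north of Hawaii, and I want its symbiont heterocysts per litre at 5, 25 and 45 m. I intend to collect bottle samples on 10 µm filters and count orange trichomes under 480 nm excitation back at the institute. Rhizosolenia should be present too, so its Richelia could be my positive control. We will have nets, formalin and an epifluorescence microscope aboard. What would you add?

Your positive control lives in a different host from your target. In blooms like this one, the symbiont of H. hauckii can fluoresce red and be invisible on filters, even when nearly every cell carries it. Orange Richelia in Rhizosolenia therefore cannot validate a zero. The observations are informal and the cause is unknown, so check at sea, while you have live cells.

1. Tow a 35 µm net vertically through the upper 50 m and split the fresh catch.

2. Score about 30–50 cells from several chains in each of three ways: on your filter, intact on glass and crushed on glass. Use transmitted light and epifluorescence with optics that pass red emission. Try green excitation on the filter too, if you have it.

3. Take most care over the crushed cells, because most intact cells conceal the red form even on glass. Crush slightly, tease the contents apart and look for trichomes with heterocysts, whatever their colour. Call a cell negative only after dispersing its contents. Record the fraction occupied and the heterocysts in each positive host.

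4. Count hosts separately, since the tow gives neither depth resolution nor counts per litre. Settling 50 ml of formalin-preserved water from each bottle for an inverted microscope is a workable recipe.

5. Check that prevalence and heterocysts per host are similar in live cells collected at your three depths. If they are, try estimating heterocysts per litre as hosts per litre × prevalence × mean heterocysts per positive host. Use your own ratios, and state that the estimate assumes net-caught cells represent the bottles.

If crushing reveals nothing extra, keep your filter counts. If crushed cells are also empty, report none detected and the number scored. If crushing reveals symbionts that the filters miss, base your profiles on crushed cells and separate host counts.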